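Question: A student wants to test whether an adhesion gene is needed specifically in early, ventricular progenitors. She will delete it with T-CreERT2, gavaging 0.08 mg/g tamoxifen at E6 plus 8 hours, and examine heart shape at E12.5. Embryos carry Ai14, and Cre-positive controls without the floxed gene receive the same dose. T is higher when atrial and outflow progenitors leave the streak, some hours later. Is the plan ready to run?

Model answer: Toxicity from tamoxifen or Cre is already covered by the dosed, Cre-positive controls.

The weakness is that specificity rests on an inducer wearing off just as the system it activates grows stronger. When one factor falls slowly and the other rises quickly, their combined effect can peak well after treatment.

Here activity lasts 24 hours or more, covering both cohorts. Ai14 recombines about three times as completely in atria and outflow tract as in ventricles, probably because of the higher Cre level. Her floxed gene may behave similarly, which chamber-by-chamber quantitative PCR would test. Largely undeleted ventricles could then make the gene seem dispensable, while defects arising in later cells could be blamed on early ones.

The plan needs changing, because recombination follows driver abundance as well as dose timing. Advancing the dose to E5 gives sparse recombination, and neither that nor a smaller dose is known to protect later mesoderm. She should use a driver missing from the atrial lineage: Foxa2-CreERT2, induced at E6 plus 21 hours. It reaches only about a tenth of the ventricle, and also hits outflow tract, endoderm and axial mesoderm. She should therefore score the behaviour of individual ventricular cells in place of heart shape, confirming deletion in red cells and unlabelled atria at E12.5.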